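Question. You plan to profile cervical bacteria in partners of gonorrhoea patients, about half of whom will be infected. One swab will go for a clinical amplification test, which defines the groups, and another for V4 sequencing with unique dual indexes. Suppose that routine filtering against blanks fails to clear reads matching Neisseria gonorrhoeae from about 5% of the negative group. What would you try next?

Model answer. The groups rest on a single test in a population where the condition is common. When many people are infected, even a small miss rate supplies a noticeable share of the negatives. An excellent detection limit doesn't prevent this, because it says nothing about whether the swab collected the organism.

At 50% prevalence, with 90–95% clinical sensitivity and near-perfect specificity, about 5–9% of negatives are infected. That is enough to explain the persistent reads. Harsher filtering could erase the evidence while leaving infected women among the controls.

For chlamydia in high-prevalence cohorts, limited evidence indicates that such reads can mostly be missed infections, probably through sampling differences or low burden. For gonorrhoea this is only a suspicion, and a short 16S region may also confuse gonococci with harmless relatives.

I would therefore keep the reads and test the women's status. I would run replicate, gonococcus-specific qPCR on separately extracted cervical specimens, alongside blanks and specimens from women negative by both methods. Real infections should confirm while those controls stay negative. Similar positivity in the controls would undermine the confirmation, and reads that track heavily infected neighbouring wells would point back to contamination. I would move confirmed women into the infected group, retaining their original labels for a sensitivity analysis.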